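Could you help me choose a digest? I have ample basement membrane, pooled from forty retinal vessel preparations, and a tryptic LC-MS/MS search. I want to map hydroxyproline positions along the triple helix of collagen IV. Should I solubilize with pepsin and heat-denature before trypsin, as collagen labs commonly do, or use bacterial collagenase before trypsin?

Most people would worry about losses during pepsin extraction, but your pool gives you material to spare.

Avoiding an enzyme because it damages the target can be needless, since a small readable feature often persists. Coral algae that were alive when fixed in formalin reportedly still exclude a viability dye. Likewise, collagen IV stays prominent in a whole collagenase and trypsin digest, at roughly 13–21% of matrix peak area, probably thanks to its NC1 ends.

That would probably happen in your tube too, but it cannot answer your question. Your sites lie along the helix, which collagenase cuts into pieces that your search misses. Take the pepsin route, heat-denature, digest with trypsin, and search with proline hydroxylation as a variable modification.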